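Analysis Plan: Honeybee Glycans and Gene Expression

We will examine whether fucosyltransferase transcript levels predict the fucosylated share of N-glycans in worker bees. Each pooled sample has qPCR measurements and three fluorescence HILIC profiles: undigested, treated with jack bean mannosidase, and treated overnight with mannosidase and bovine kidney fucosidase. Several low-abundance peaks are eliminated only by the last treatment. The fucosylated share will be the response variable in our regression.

Ordinarily those peaks would be scored as fucosylated, but doing so could inflate the response variable. Trace β-N-acetylglucosaminidase in the fucosidase (up to about 0.2%) can apparently expose fucose-free, GlcNAc-capped glycans to mannosidase during long incubations. Because this explanation lacks direct testing, we will examine each peak individually. A separate glucosaminidase digest, read against the undigested profile, will detect terminal GlcNAc. Mass spectrometry will distinguish fucose (146.06 Da) from GlcNAc (203.08 Da). Only peaks with confirmed fucose will enter the numerator, using their undigested areas.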